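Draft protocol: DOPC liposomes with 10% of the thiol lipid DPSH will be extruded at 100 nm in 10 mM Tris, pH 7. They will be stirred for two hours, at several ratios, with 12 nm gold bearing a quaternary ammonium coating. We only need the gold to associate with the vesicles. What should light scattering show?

Comments: Joining charged particles in weak buffer can fail through repulsion, provided that both have the same sign. DPSH's phosphate makes these vesicles negative, which is why they must be turned positive before their thiols can catch citrate gold.

Quaternary ammonium groups are permanently positive, so this gold faces no such barrier. Expect it to adsorb and raise the average size, with clumping possible at some ratios. The draft can stand.

1. Measure bare vesicles and gold separately.
2. Mix and stir as planned.
3. Keep the highest loading that raises the Z-average without a separate gold or aggregate peak.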